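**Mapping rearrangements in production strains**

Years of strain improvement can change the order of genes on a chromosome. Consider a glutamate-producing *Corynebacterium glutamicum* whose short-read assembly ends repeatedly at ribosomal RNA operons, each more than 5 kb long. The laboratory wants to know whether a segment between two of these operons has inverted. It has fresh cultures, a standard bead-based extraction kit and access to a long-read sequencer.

A read can bridge a repeat only if its template does. Beads can leave 2–8 kb pieces, while detergents alone may release nothing. For roughly 20 kb DNA, suspend cells from 25 ml of culture in 2 ml of lysis buffer containing 2% each of SDS, Triton X-100 and Tween-80, 5 mM DTT and 30 units of Zymolyase. Allow 30 minutes at 50°C, then 3 hours at 37°C. Although its yeast glucan target is absent, Zymolyase includes protease that may assist lysis. Evidence is limited, so verify fragment length before sequencing the junctions.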